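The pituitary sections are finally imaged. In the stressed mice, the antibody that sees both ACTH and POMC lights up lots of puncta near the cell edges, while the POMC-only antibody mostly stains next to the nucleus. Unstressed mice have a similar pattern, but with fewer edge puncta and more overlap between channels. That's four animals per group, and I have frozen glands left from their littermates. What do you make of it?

Your pattern suggests that stressed corticotrophs hold more processed ACTH in secretory granules. POMC beside the nucleus fits precursor in the Golgi and immature granules, while edge puncta seen only by the shared antibody fit mature granules, though they could also hold POMC whose epitope is hidden by folding or a binding partner. Stress plausibly increases the mature pool, but images can't separate faster processing from greater synthesis or altered release.

I'd firm it up in this order:

1. Quantify blind, with identical settings, counting peripheral POMC-negative puncta per cell and measuring cell area and perinuclear POMC. Compare animal means, so n is four per group. Keep to the anterior lobe, since melanotrophs process ACTH further.
2. Blot the littermates' glands with the shared antibody, using a Tris-tricine gel, 0.2 µm membrane and short transfer to retain the 4.5 kDa ACTH. POMC runs around 30 kDa. Remove the neurointermediate lobe if you can.
3. Reserve some tissue for Pomc and Pcsk1 qPCR, and measure ACTH and corticosterone if you saved plasma.
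4. Stain spare sections with a validated antibody specific for a cleaved end of ACTH, since a gland blot can't tell you which form is in the puncta.

A higher ACTH/POMC ratio would support a shift towards processed hormone, whereas both rising proportionally would favour increased production. If the blot is too faint, use an ACTH immunoassay with known POMC cross-reactivity.

For now, you can report more peripheral ACTH-immunoreactive puncta lacking an accessible precursor epitope, provided the counts hold across animals.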